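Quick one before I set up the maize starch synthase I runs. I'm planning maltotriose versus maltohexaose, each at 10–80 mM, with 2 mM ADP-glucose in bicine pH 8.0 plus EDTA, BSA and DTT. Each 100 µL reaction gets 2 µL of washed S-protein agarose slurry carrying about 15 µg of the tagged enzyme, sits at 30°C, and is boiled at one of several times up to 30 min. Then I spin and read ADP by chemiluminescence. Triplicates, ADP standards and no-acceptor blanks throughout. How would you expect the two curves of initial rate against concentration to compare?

With that much enzyme on so little resin, it is worth checking whether substrate can get into the beads fast enough. Taking the enzyme as roughly 70 kDa, 15 µg in about 1 µL of settled beads is around 0.2 mM. For a bead of 50 µm radius and an assumed turnover of one per second, I estimate that ADP-glucose would be only about 0.3 mM lower at the centre than at the surface, with a negligible fractional drop in acceptor. Turnover would have to approach ten per second to starve the bead interior, which seems on the high side for these short, weakly bound acceptors. A settled pellet has a much longer diffusion path, so keep the tubes shaking.

The total donor supply is a tighter limit. Each tube holds 200 nmol of ADP-glucose and about 0.2 nmol of enzyme, so one turnover per second would use 10% in under two minutes. Late samples could therefore make both acceptors look alike simply because both reactions have nearly finished. Your time course will reveal this, provided you include points around 30 seconds, one minute and two minutes. Fit only the linear portion, dilute samples into the range of your ADP standards, and reduce the enzyme if even those points bend.

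I would expect the maltohexaose curve to lie above the maltotriose curve, with the largest proportional difference at the low concentrations, because the longer chain can make more contacts with the enzyme. Maltohexaose should begin to level off sooner, while maltotriose should climb more nearly linearly and may narrow the gap towards 80 mM. If either fails to approach a plateau, compare the low-concentration slopes as apparent Vmax/Km, since the separate constants will be poorly determined.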